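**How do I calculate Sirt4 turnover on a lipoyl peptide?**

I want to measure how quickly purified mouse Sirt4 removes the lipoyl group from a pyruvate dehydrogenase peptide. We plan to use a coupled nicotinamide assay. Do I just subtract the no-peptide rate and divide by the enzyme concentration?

Measure delipoylated peptide first. With Sirt4 and hydroxymethylglutaryl-CPS1 peptide, nicotinamide release is double to triple the deacylation seen by mass spectrometry, despite that blank, while acetyl-CPS1 readouts agree. For lipoyl the relationship is unsettled, so assume neither ratio.

Start by running LC-MS and your assay under identical conditions, including your peptide's acetyl version as a control. Stop aliquots at 0 and 60 minutes with one volume of 0.5% trifluoroacetic acid. Quantify against substrate and product standards, checking that substrate consumed equals product made. Calculate turnover from that product, within the linear range.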